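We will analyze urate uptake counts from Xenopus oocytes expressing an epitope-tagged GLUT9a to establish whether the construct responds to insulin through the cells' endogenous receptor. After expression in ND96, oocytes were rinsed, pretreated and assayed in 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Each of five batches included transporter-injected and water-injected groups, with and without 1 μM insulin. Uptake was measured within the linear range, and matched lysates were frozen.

Each count reflects urate carried by the expressed transporter plus background entry into the oocyte, with insulin acting through the cell's native signaling pathway. Such counts can understate regulation when treatment and uptake occur in a potassium-containing bath, where as little as 2 mM can obscure a severalfold effect. Here, ND96 was used only during expression, and the working solution contained no potassium. That concern therefore does not apply, and the ordinary comparison of treated and untreated cells will proceed.

Within each batch, we will subtract the matching water-injected mean from each transporter group to obtain basal uptake B and stimulated uptake S. We will test the five values of log(S/B) against zero with a one-sample t test, treating the batch as the replicate. We will report the geometric mean fold change with its 95% confidence interval, together with the mean of S − B.

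A clear increase will be read as evidence that the tagged construct responds under the stated conditions. If none appears, we will check the lysates for Akt phosphorylation before calling it unresponsive.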